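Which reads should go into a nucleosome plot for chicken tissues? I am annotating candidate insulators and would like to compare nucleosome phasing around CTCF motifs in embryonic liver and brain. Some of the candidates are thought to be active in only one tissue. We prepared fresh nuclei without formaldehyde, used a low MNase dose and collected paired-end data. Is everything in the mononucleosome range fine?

Use about 162–188 bp for phasing, and follow 122–137 bp as a separate central signal. Exclude 138–161 bp from the phasing plot, despite its containing the textbook 147 bp. An occupied CTCF site can protect nearly as much DNA as a nucleosome, so a broad selection may turn tissue-specific binding into an apparent nucleosome difference. At low enzyme doses, many neighbouring nucleosomes retain linker and can be picked out by their extra length.

Those numbers come from one protocol and cell line, and results elsewhere are mixed. Check them in chicken by graphing length against midpoint offset in the more strongly bound tissue, then start your long class above the motif-centred cloud.

With digestion matched and windows fixed, tally midpoints per 10 bp, take a three-bin moving average and scale to the plot's mean. Group candidates by central signal in the bound tissue and keep those groups for the other.

A hole in the long-fragment profile could still conceal fragile nucleosomes. Test whether central H3 ChIP signal drops with heavier digestion, and run CTCF ChIP in both tissues before calling any candidate unbound.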